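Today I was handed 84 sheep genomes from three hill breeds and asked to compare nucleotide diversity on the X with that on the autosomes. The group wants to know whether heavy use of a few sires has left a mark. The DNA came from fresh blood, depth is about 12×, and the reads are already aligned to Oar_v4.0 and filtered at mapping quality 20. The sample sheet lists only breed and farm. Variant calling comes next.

Before calling X variants I need each animal's ploidy, so I need its sex. Treating a ram as diploid would count his one X twice and bias the diversity estimate.

I can use Rx, the ratio of X to autosomal coverage, but I must not borrow the human cutoffs of 0.80 and 0.60. On this assembly, ewes sit near 0.74 and rams near 0.42, well short of the theoretical 1.0 and 0.5. The human rule would leave typical ewes unassigned, and dropping them would cost me most of my X chromosomes. Having 12× is no protection, because the shift is systematic. Incomplete assembly is the suspected cause.

My plan is as follows.

1. I will divide filtered read counts by length for each chromosome, then divide the X value by each of the 26 autosomal values. Rx is the mean of those ratios, and SE is their standard deviation divided by √26.
2. I will plot all 84 values and look for two separate modes. If there is only one, I need known-sex controls, since k-means would split it anyway.
3. I will locate the clusters with k-means at k = 2. The upper one is XX, and its mean should be roughly double the lower.
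4. I will put two cutoffs in the gap, starting with XX for Rx − 1.96 × SE > 0.65 and XY for Rx + 1.96 × SE < 0.50. Everything else stays undetermined.
5. I will examine any animal outside both clusters for a mixture or chromosomal abnormality.

Those starting cutoffs lack validation against recorded sex, so I will ask the farms for whatever records exist. Then I can call the X as diploid in ewes and haploid in rams, leaving the pseudoautosomal region out of the comparison.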